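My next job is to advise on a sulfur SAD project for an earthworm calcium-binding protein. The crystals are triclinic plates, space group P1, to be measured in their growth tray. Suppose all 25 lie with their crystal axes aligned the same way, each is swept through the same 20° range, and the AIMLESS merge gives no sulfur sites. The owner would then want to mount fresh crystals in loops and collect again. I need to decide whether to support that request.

A failed many-crystal merge makes me ask whether the signal was measured and then lost. That happens with weak Ric-8A data, where largely default AIMLESS conceals sulfurs that phenix.scale_and_merge brings out. But that recovery needs the Bijvoet pairs to be in the unmerged files already.

Here I would have the same 20° from identically oriented crystals. Twenty-five sweeps would repeat one thin region of reciprocal space, and P1 offers no rotational symmetry to fill in the rest. Most reflections would never be recorded, and most pairs would lack one or both mates. An anomalous difference needs both I(+) and I(−). No merging program can supply them, so whatever else might be wrong with these crystals, more data are necessary. I see no reason to hold up the request for reprocessing.

The collection should go as follows.

First, we mount and cryocool the best plates in loops, so that the tray no longer restricts rotation.

Second, we take a few test images, index them, and calculate a strategy for anomalous completeness.

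Third, we collect full 360° turns at a long wavelength, with the beam attenuated enough that both mates are recorded before much damage accumulates. Where crystal size allows, we translate during rotation to spread the dose.

Fourth, we vary the orientation between crystals, or use a kappa offset, to cover the blind region around the spindle.

Fifth, we integrate while still at the beamline, index everything consistently, and confirm that nearly all pairs are present to the intended search resolution. After that we keep adding turns to build multiplicity.

Finally, we merge the new sweeps with Friedel mates separate, search for the sulfurs, and test the sites by density modification.

I'll support the request, giving missing angular coverage as the reason.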